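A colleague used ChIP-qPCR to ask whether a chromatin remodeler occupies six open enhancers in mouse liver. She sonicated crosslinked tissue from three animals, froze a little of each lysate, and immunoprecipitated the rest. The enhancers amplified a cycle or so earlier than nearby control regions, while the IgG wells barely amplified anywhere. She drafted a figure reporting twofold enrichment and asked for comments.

Comparing ChIP yields between regions assumes that both entered the immunoprecipitation in equal amounts. Open chromatin can release two to three times more soluble DNA, enough to explain this figure. IgG near the detection limit cannot reveal that difference.

She should purify input DNA from the frozen aliquots, provided they represent the same cleared lysates, and run every primer pair on it. With primer efficiencies near 100%, she can calculate ΔCq = Cq(ChIP) − Cq(input) for each region, then R = 2^(ΔCq at control − ΔCq at enhancer). Input dilution cancels. She should test whether log R differs from zero across animals.

If R is near one, the figure should report no detectable enrichment beyond input. If it is higher, she should check whether unusually low enhancer input explains it. Even an excess over normal input can arise without the target protein, particularly near active promoters. Claiming occupancy therefore requires losing the enrichment with the same antibody in knockout liver, or detecting binding with an independent assay.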